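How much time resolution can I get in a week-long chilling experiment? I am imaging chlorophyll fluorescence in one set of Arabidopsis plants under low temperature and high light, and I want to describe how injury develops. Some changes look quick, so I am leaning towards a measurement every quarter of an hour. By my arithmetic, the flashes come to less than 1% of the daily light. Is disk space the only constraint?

You could end up reporting cold injury that your imager partly caused. Saturating flashes repeated more often than hourly can substantially inhibit chilled plants, however reassuring the photon total looks. Begin with one measurement an hour, and capture fast changes on separate plants. Hold any daytime dark relaxation to roughly two minutes, as extended darkness may be a stress too. Nobody has pinned down the threshold, so include plants in the same conditions that are imaged only before dawn, and slow down if your main set falls below them in Fv/Fm.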